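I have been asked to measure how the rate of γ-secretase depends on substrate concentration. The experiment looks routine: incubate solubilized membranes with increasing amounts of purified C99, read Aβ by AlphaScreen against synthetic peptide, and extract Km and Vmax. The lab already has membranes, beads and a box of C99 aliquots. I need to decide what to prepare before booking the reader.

I should purify new C99 and start the reactions immediately afterward. Flash-frozen substrate, particularly after a week at −80°C, can reach a strong plateau while its low-substrate points scatter, lag or step, and Km depends on those points. The suspected cause, inferred from one laboratory's observations, is aggregated Aβ bridging the beads. Synthetic standards would miss that, so I will serially dilute actual low-substrate reactions, matching C99 in the standards. Calculated concentration times dilution factor should stay constant within replicate error. If no dilution range passes, I will repeat with fresh substrate.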